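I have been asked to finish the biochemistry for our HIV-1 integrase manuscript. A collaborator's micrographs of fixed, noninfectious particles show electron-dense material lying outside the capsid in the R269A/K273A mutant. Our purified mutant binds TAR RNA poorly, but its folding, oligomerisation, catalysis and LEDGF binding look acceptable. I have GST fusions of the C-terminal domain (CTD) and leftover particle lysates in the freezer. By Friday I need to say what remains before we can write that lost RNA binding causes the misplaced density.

That sentence requires RNA binding to be the only relevant thing we removed, so I need to ask what else uses these residues. The acidic Rpt1 domain of INI1/SMARCB1 does, and R269A/K273A impairs INI1 and RNA binding about equally. Our controls would miss this. LEDGF, for instance, binds elsewhere. Switching to K264A/K266A will not help, since it also loses both, although its INI1 evidence comes only from the isolated domain.

My priority is therefore to measure both partners side by side.

1. I will purify His-SUMO-INI1 residues 183–304, avoiding 183–265, which contains Rpt1 but binds poorly.

2. I will run parallel Alpha assays of GST-CTD with this fragment and biotinylated TAR, at subsaturating concentrations chosen from wild-type titrations. NaCl stays near 100 mM, because 500 mM weakens RNA binding while sparing INI1 binding.

3. For each partner, I will calculate (mutant − background)/(wild type − background). W235F should keep both interactions, and W235E should lose both.

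4. Using wild-type CTD, I will compete each partner against the other and fit four-parameter curves. I expect similar IC50 values, which are not affinities, and little effect from an unrelated stem-loop.

5. I will confirm with full-length integrase pull-downs, then immunoblot equal amounts of our particle lysates for INI1.

I can write "RNA-selective" only if RNA binding falls while INI1 binding stays near wild type, judged against replicate scatter and W235F. I expect our mutant to fail.

The micrographs would still show that the shared surface matters. Blaming RNA would take independent evidence or a mutant that separates the functions, and none of the tested substitutions does. Depleting INI1 is no shortcut, because it impairs particle production. On Friday I will propose these assays and wording that leaves the responsible partner open.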